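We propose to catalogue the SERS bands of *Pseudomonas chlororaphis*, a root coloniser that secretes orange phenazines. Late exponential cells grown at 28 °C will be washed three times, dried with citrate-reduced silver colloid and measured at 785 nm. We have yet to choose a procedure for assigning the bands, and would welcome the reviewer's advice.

The protocol cleans the cells and then subjects them to a treatment that many may not survive. Damaged cells can leak compounds that no earlier rinse could reach. Drying might thus deliver phenazines to the silver, and a search confined to the customary purines would mislabel them.

In *P. aeruginosa*, drying apparently releases cell contents, and secreted pyocyanin can dominate washed late exponential cells while barely registering in cells from older, blue-green broth. For your species this is only a suspicion. Assign whole patterns against both its own phenazines and nucleobase standards, run on the same colloid. Sample early exponential, late exponential and stationary cultures at one density. Also measure the filtered final wash and the supernatant of cells mixed with colloid but left wet. Phenazine bands confined to dried cells would support release during drying.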